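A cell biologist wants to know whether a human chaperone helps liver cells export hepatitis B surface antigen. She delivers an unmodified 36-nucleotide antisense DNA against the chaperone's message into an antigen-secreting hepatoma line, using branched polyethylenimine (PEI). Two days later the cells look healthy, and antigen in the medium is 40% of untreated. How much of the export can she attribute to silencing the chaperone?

Let untreated secretion be U. Short DNA complexed with branched PEI can itself reduce secretion to a fraction f, roughly one half. If silencing removes a further fraction k, the signal is T = Uf(1 − k). Thus T/U confounds two effects.

Polymer alone, naked DNA and plasmid complexes cannot reveal f. An identically formulated non-targeting 36-mer can, giving C = Uf. Dividing yields k = 1 − T/C. If C is also 40%, k is zero.

Because multiplication is an assumption, she should also report T/U and C/U, and confirm with another carrier.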